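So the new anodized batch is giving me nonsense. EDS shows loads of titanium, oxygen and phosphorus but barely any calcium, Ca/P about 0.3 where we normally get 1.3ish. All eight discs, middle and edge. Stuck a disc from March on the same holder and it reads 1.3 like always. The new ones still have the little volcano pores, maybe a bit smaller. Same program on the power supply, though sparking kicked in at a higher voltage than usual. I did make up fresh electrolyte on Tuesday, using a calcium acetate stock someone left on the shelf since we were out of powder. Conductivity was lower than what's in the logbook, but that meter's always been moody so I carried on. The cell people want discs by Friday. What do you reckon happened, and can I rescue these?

The calcium stock was probably weaker than labeled. Low conductivity, later sparking and low calcium all fit, and your March disc clears the EDS. I'd remake them, since reanodizing over that oxide won't reproduce your usual surface.

1. Borrow or rush order calcium acetate powder today, and check which hydrate you're weighing.
2. Make fresh electrolyte and compare its conductivity with Tuesday's, after checking the meter against a standard. If it's still low, check the other ingredients and dilution.
3. Run one disc, confirm normal sparking voltage and Ca/P near 1.3, then do the rest.

If you're out of blanks, grind these eight to bare metal and repeat your usual preparation. Ask the cell people now whether Friday includes sterilization, as that could cost you a day.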